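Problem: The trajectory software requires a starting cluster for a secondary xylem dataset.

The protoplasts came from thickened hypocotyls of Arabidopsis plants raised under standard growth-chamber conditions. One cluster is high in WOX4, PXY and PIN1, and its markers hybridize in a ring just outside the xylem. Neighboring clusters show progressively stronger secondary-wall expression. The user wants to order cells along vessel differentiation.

Normally grown Arabidopsis has no rays, so the usual marker-based root is appropriate. These markers can mislead in debarked woody stems, where most initials are lost and ray parenchyma, an endpoint, may express them most strongly and stain near the cambium. Reports of that confusion are mixed across labs, and it cannot occur without rays.

Select the WOX4/PXY/PIN1 cluster as the start and run pseudotime. As with any trajectory, check that meristem genes decline and wall genes rise toward vessels, and present the ordering as an inference.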